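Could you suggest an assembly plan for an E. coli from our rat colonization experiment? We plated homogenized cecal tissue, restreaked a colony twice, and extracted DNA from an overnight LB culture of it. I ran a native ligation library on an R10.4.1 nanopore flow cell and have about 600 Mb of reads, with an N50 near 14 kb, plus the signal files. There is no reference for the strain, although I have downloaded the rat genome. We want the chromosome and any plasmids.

An ordinary isolate assembly is right for this. When DNA comes straight from tissue, host repeats can survive host subtraction and turn into false plasmids, and it then pays to select reads by Dam methylation. Your DNA came from a restreaked colony grown in broth, so the rat material was left behind before extraction. You need neither host subtraction nor a methylation filter.

1. Basecall with the most accurate model for your flow cell, and trim the adapters.
2. Remove reads below about Q10 or shorter than 1 kb, but save the original set.
3. Divide the remaining bases by 5 Mb to estimate depth. Your starting yield corresponds to about 120-fold coverage, and you can treat essentially all of it as bacterial.
4. Subsample to roughly 100-fold if necessary. Avoid keeping only the longest reads, since that removes small plasmids.
5. Assemble with a long-read assembler, such as Flye in its high-quality nanopore mode.
6. View the graph in Bandage. Look for a circular chromosome of about 4.5 to 5.5 Mb, with any plasmids as separate circles.
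7. Polish with Medaka, using a model compatible with your basecaller.
8. Map the reads back and inspect for even coverage and reads spanning each circular join. Confirm the species, and check completeness and contamination with a tool such as CheckM.
9. Annotate the contigs and look for plasmid replication genes. Use a self dot plot to see whether any small plasmid has been assembled as tandem copies, and trim it to one if so.
10. Examine reads from the original set that do not map to the assembly. Ligation libraries underrepresent small circular plasmids, so run a plasmid preparation on a gel if the inventory must be exhaustive.

If those checks are satisfactory, report the chromosome and plasmids as assembled.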